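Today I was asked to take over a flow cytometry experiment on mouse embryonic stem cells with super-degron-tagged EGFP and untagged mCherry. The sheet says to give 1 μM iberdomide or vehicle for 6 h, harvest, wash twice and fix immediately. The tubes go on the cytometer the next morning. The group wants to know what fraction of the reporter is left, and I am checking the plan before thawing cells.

Does 1 μM matter here? It would if living cells had to regain the reporter after washing, because at that dose the signal comes up at 3 h and slips back by 6 h. For that job I would use about 10 nM. These cells are fixed at the end of treatment, though, so there is no recovery to spoil. I'll follow the sheet, calculate (EGFP − background)/mCherry from geometric means in mCherry-positive cells, and divide by vehicle to report the fraction remaining.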